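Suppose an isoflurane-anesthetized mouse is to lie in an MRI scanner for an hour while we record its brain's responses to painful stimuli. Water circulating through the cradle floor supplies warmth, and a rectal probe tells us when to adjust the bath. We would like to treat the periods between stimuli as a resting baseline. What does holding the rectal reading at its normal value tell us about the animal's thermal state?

A hasty answer would declare the whole mouse normally warm. In fact, the belly–floor interface can be at 45 °C or more over the pipes while the back is near 35 °C.

A heat balance offers the likely, though unconfirmed, explanation. Let Q be the heat lost to the surroundings minus the heat produced by metabolism. At steady core temperature, the floor must supply Q. If it does so through contact area A, with effective heat transfer coefficient h, then

Q = hA(T_contact − T_core),

and therefore

T_contact = T_core + Q/(hA).

The rectal probe reports only the first term. A large loss supplied through a small patch makes the second term large. To shrink it, reduce Q by warming everything around the animal.

In practice, suspend the mouse on a grid within a chamber, heat the floor and shell from separate baths, and set the air to 36.0 °C. Keep rectal, back and belly temperatures at 36.3 ± 0.5 °C. This does abolish the hot spot and leaves trunk skin close to awake values, with the scalp slightly cool.

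The floor also cannot be hotter than its water. If water at about 38 °C or below maintains the mouse, floor heating is sufficient. Above that, measure T_contact:

1. Calibrate thin fiber-optic probes inside the magnet, since they can underread there by several degrees.
2. Wait for a stable rectal temperature.
3. Measure several belly sites directly above the pipes in a few animals.
4. Accept the cradle if all are within 2 °C of the rectal reading, and reject it if any reaches about 40 °C.
5. Otherwise, warm the surroundings, reduce the water temperature and repeat.

A high reading demonstrates hot contact, but does not verify the model or give the temperature inside the skin. Its effect on pain responses is also unsettled. You need neither answer to act: when the cradle fails, record your baseline and stimuli in the chamber.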